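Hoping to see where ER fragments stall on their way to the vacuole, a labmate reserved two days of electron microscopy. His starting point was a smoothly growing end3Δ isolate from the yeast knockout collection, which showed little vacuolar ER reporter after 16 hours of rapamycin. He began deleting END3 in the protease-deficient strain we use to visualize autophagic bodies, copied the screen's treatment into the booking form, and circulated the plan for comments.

Redesign the End3 experiment around brief depletion before preparing any grids. Newly deleted cells die in large numbers during overnight rapamycin, as other severe actin-patch mutants do, and their damaged membranes could be mistaken for stalled intermediates. The collection isolate probably owes its vigor to a suppressor.

That explanation is unproven, so he should check whether only fresh deletions fail at 37 °C when spotted beside the isolate and parent. He should also count dead cells early and late in treatment, keeping his original timing only if they survive.

For depletion, he should tag End3 and Pan1 with auxin degrons in a TIR1 background, apply 250 µM auxin for 90 minutes, confirm their loss, and add 200 ng/mL rapamycin. The percentage of Atg11 puncta coinciding with Atg40 should roughly triple between zero and three hours in vehicle and degron-free auxin controls. A weaker increase indicates an early defect.

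Overnight microscopy and reporter cleavage are better done in a milder mutant such as osh2Δ osh3Δ, using protease-competent cells for cleavage and for checking bulk autophagy.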